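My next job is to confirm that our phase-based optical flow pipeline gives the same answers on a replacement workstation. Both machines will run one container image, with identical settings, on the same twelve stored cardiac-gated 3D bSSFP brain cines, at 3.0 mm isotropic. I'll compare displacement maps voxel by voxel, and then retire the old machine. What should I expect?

Changed library versions would be the standard worry, but the container fixes those.

I do notice coarse sampling feeding a calculation that takes brightness change for motion. Blended materials may then produce spurious movement. In brain cine, voxels beyond about 1.8 mm can inflate displacement even when matrix and smoothing match, probably for that reason, so these amplitudes may well be too high.

To mislead me, however, the inflation would have to differ between the things compared, or I would have to need the true amplitude. Neither applies, because both machines read the same files and I am asking only whether they agree. Any bias will appear equally in both outputs. I expect agreement to within floating-point rounding. I'll use the twelve cines as they are, subtract each pair of maps, and approve the workstation if the differences meet our usual numerical tolerance.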